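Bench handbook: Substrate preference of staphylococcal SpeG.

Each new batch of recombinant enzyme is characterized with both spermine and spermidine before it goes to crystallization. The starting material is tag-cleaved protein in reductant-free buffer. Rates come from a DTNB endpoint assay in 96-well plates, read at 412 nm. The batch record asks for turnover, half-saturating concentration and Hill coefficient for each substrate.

1. Make a separate 100 µg/mL enzyme stock in 4 mM of each polyamine, and never dilute into buffer alone. The substrate also binds allosterically and seems to prime SpeG. Adding polyamine-free enzyme last can cost about three orders of magnitude in apparent efficiency and inflate cooperativity.
2. Prepare working stocks in 0.4 mM matching polyamine, at 40 nM monomer for spermine or 100 nM for spermidine, so exposure is unbroken.
3. Dilute twentyfold into twice each final substrate level. Record 10 µM final carryover, which matters at the lowest points.
4. Pre-incubate 50 µL per well. No duration is established, so find one beyond which rates hold steady.
5. Add 50 µL of 2 mM acetyl-CoA last. React for at most five minutes at 22°C, aiming for 10% consumption to preserve initial rates.
6. Quench with guanidine-HCl, develop with DTNB, and read against enzyme-free blanks and thiol standards.
7. Expect Hill coefficients near 1 for spermine and 2 for spermidine. Recheck handling if spermine is sigmoidal or half-saturation is millimolar.
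8. Include an otherwise identical unprimed control and log the addition order, because priming's exact contribution remains uncertain.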